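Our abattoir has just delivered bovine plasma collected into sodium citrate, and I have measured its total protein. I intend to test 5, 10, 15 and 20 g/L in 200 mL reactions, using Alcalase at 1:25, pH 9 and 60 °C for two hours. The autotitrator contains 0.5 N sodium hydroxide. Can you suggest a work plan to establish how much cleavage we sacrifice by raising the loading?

Start with dialysis, which may matter more than loading. Expect untreated plasma to read perhaps a third to a half low, with even 5 g/L affected. A simple dilution series changes small solutes and protein together, so it cannot separate their effects.

Set aside enough plasma for untreated runs at 5 and 20 g/L. Dialyse everything else in the cold room across a 14 kDa membrane, renewing the distilled water until its conductivity settles around 1 µS/cm. Repeat your protein measurement, because the concentration will have shifted, and use it to make up all four loadings and their enzyme doses.

For both sets, calculate DH (%) = 100 × V × 0.5 / (m × 0.992 × 8.3). Here DH is degree of hydrolysis, V is titrant in mL and m is protein in grams.

If the dialysed series is higher and flat, protein loading itself costs you no cleavage over this range. Verify the difference by assaying free amino groups, as these expectations rest on limited evidence. Should your process omit desalting, choose its loading from untreated runs.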